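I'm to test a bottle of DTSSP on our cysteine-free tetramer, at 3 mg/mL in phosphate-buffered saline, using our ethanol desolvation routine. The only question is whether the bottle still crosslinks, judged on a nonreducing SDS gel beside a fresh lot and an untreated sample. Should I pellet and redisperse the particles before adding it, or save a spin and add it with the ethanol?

The second route puts a linking agent among things that are still assembling. That can make passing contacts permanent, which is probably why DTSSP present during desolvation gives larger particles as its amount rises. If I needed the smallest particles, I would crosslink only after collecting them.

My particles may well grow, then. But growth can only mislead me if the answer depends on diameter, and this one depends on covalent bonds. Dead reagent leaves subunits that SDS separates, while live reagent leaves linked subunits, whatever the size of the particle they came from.

I'll add DTSSP with the ethanol, quench with 30 mM Tris for 15 minutes, and load equal amounts of total protein. Loss of monomer to slower bands or to the well will mean that the bottle works.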